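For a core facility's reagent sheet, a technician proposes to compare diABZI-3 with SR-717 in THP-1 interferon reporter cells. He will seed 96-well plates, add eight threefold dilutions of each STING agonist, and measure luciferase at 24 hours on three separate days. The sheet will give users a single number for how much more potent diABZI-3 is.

That number would badly mislead anyone running a same-day assay. From 8 to 24 hours in these cells, the EC50 drops around 100-fold for diABZI-3 but only around twofold for SR-717. The order stays the same while the margin becomes dozens of times wider. Repeating the 24-hour measurement cannot reveal this.

The essential revision is a matching set of curves at 8 hours on each of the three days. The dilution series also needs lengthening, so that both plateaus remain visible after a 100-fold shift. For each day and time, he should divide the SR-717 EC50 by the diABZI-3 EC50, then compare the early and late log ratios, paired by day.

Once he confirms the movement on his plates, a later reading will show whether it is flattening. He can then compare onset at equally effective doses, where STING phosphorylation peaks roughly an hour later with diABZI-3.

Approve the plan with these changes, and have the sheet list a separate ratio for each incubation time.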